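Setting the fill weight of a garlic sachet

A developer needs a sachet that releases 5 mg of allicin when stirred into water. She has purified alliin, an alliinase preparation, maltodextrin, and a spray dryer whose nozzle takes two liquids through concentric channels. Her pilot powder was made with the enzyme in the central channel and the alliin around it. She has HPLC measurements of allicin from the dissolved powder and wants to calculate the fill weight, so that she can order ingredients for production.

The usual approach is to divide the target dose by the pilot yield, but that builds an avoidable loss into every sachet. Feeding alliinase through the center can cost a fifth or more of the allicin. The enzyme tolerates mild drying in maltodextrin, and the larger danger is that it makes unstable allicin inside the dryer. Small alliin molecules probably diffuse into the droplet's core, where the enzyme stays wet and active longest. Remake the powder before fixing the weight.

1. Feed alliin through the inner channel and alliinase through the outer, each in 3% maltodextrin at 2.5 mL/min. Set the inlet to 120 °C and keep the outlet at or below 50 °C.
2. Use alliin at 1–4% of carrier mass and about one part enzyme to ten parts alliin by mass, adjusted for activity.
3. Dissolve a weighed sample, wait an hour, and measure allicin. Two alliin molecules give one allicin, so the ceiling is 0.46 mg per mg of alliin.
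4. Assay a blend of separately dried enzyme and alliin powders at the same loadings. A good batch matches this reference.
5. If the batch falls short, add fresh enzyme to the solution. A rise means active enzyme was limiting. No rise means alliin was already lost, so check the feed connections and moisture exposure.
6. Divide the dose by the corrected powder's measured yield. For a yield of Y mg of allicin per gram, each sachet needs 5/Y grams.
7. Seal the powder in dry, moisture-proof packaging. Humid air can destroy most of the yield within a week, and 10% leucine protects it only briefly.

The evidence for this arrangement is limited to one carrier and laboratory equipment, and the diffusion explanation is inferred. Compare both arrangements on the production dryer before placing the order.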